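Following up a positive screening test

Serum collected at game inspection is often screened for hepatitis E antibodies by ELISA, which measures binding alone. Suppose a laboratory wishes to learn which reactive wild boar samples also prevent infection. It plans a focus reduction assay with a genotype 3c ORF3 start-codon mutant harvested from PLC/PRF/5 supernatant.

The virus must first be stripped. These cells release it with a quasi-envelope despite the loss of ORF3, and the membrane makes neutralizing sera appear negative by covering the capsid. As a starting protocol, clarify the supernatant (3,220 × g, 7 minutes), incubate it with 1% sodium deoxycholate for 2 hours at 37°C, and ultrafilter it (50,000 molecular weight cutoff polyethersulfone, 3,320 × g, 10 minutes). The exposed capsids remain infectious. Test fourfold dilutions of each reactive serum against a fixed infectious dose of this preparation.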